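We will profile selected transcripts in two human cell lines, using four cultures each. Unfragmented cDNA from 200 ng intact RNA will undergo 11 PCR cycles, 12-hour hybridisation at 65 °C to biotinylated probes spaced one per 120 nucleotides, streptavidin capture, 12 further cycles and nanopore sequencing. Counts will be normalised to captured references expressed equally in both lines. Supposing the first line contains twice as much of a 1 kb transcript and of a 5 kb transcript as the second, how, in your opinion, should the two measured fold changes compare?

Capture sequencing yields counts proportional to a transcript's abundance multiplied by its own efficiency of reverse transcription, amplification, capture and sequencing. The 5 kb transcript has roughly 40 probes against eight for the 1 kb transcript, which could favour its capture, while PCR favours the shorter molecule. These biases matter when comparing one transcript with another. Here, each is compared with itself in identically processed samples, so its efficiency cancels in the ratio, given the usual probe excess. The equally expressed references correct for sequencing depth.

Both measured fold changes should therefore be about twofold in favour of the first line, with somewhat more scatter for whichever transcript yields fewer reads.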